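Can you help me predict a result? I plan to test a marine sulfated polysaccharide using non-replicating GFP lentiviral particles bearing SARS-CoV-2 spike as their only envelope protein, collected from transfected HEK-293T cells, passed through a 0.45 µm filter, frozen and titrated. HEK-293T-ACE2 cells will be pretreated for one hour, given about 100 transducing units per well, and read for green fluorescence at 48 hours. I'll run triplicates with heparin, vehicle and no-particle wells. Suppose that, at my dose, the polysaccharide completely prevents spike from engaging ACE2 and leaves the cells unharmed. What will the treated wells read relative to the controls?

I start with what a treated well contains that a no-particle well lacks. Besides the polysaccharide, it has the particles and whatever came through the filter with them, so I need to ask whether those can produce green signal without ACE2 engagement.

A 0.45 µm filter passes free GFP, vesicles and leftover plasmid from the producer cells, and subtracting no-particle wells wouldn't cancel these. But 100 transducing units should be a small inoculum. Carried-over protein is diluted and isn't replenished, while a transduced cell makes GFP continuously, and residual plasmid should transfect very few cells. I might see a small diffuse offset in a bulk reading, especially with a low-titre stock, but hardly anything resembling bright transduced cells. A reading just after particle addition would reveal that offset.

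Could particles enter another way? Spike is their only envelope protein, and sticking to heparan sulfate or being endocytosed doesn't ordinarily trigger fusion. In these cells, productive entry depends overwhelmingly on ACE2. Even a bypass of a few percent would give only a few green cells per well.

I therefore expect the treated wells to read at or very near the no-particle background, corresponding to nearly 100% inhibition. Vehicle wells should contain roughly 100 green cells or small clusters, and heparin should lower that according to its dose, possibly incompletely. With so few positive cells, I would measure them by imaging, which separates them well from the medium's fluorescence.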